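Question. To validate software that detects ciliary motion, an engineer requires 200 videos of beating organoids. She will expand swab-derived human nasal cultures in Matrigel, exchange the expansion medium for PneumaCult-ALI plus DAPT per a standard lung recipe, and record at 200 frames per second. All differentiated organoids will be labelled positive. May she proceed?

Model answer. Her labels assume that a recipe guarantees its product in a second tissue. Yet a differentiation cue may yield little if the tissue offers no place for the resulting structure.

Nasal organoids, unlike lung ones, can remain solid and scarcely beat, probably since cilia need a central cavity. Software that correctly reported stillness would then be marked wrong.

She should first open the lumens, using four days of growth-factor-free Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, replaced once on day 2. After confirming larger, more numerous cavities, she should feed complete PneumaCult-ALI with 10 µM DAPT on alternate days, and film 6–10 days after switching. The benefit is not seen everywhere, so she should check it against directly switched domes, and verify beating by eye before labelling any video.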